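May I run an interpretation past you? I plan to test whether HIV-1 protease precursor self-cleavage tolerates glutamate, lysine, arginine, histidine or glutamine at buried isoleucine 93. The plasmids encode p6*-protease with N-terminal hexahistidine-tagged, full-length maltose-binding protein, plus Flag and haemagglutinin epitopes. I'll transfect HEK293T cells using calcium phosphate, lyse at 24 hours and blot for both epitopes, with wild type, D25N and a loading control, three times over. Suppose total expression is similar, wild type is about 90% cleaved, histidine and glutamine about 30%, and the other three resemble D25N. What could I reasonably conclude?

If your conclusion proved wrong despite good controls, I would look first at the fusion partner, since wild type and D25N cannot reveal an effect peculiar to a mutant. Maltose-binding protein could alter folding or dimerisation. However, it is separated from the protease by p6*, is identical in every construct, and permits 90% cleavage of wild type. It would have to turn otherwise harmless substitutions into complete failures. Burying a charge in place of isoleucine explains that result much more readily, so the fusion is more likely to shift the percentages than create the pattern.

The other blind spot is selective loss of a band through degradation or insolubility. That could distort the 30% estimates, but hidden cleavage should also deplete the precursor. Similar total expression, precursor retained at D25N levels and agreement between the two epitopes would make this an unlikely explanation.

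You could reasonably conclude that efficient self-cleavage in this construct is sensitive to the residue at position 93. Glutamate, lysine and arginine reduce it below detection, while histidine and glutamine permit partial processing. That fits a buried site tolerating neutral polar residues poorly and charged ones worse, with histidine mostly uncharged at cytosolic pH. Disturbed folding or dimerisation is the likely cause, although the blot does not identify the mechanism, and 30% versus 90% describes accumulated cleavage at 24 hours, so it should not be read as a threefold difference in rate.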